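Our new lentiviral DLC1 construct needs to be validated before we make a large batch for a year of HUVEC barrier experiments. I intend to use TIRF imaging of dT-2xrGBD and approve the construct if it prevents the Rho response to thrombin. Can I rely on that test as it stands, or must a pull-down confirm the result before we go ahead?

Yes, you can rely on it. Overexpressed DLC1 blocks the basal thrombin response in HUVECs, and this imaging detects the block. A whole-culture pull-down still shows RhoA activation, so demanding agreement could make you discard a working construct.

Film expressing cells through thrombin addition, keeping sensor levels low and tracking footprints. Include vehicle and inert membrane marker controls, and compare baseline-normalized signals at 2 minutes. If control and GAP-dead R677E cells respond while cells carrying your construct stay flat, make the large batch.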